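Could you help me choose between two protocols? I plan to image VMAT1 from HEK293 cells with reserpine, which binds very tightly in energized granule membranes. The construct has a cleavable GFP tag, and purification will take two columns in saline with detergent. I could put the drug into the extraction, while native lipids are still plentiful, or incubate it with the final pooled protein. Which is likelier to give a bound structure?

Your first option puts a long gap between supplying a ligand and looking for it. That works only if binding occurs in the crude mixture and then outlasts every wash, and measurements on working membranes guarantee neither.

Here the gap is two drug-free columns. The related VMAT2, made in yeast, can emerge from such a route with no reserpine in it, for reasons still unknown. If VMAT1 does likewise, you might mistake its resting conformation for the inhibited one. Other labs' experience is mixed, so you will need to check.

Take the second option. Despite the help reserpine gets from a proton gradient, it can bind purified VMAT2 with none. Try 100 µM for two hours on ice, keeping drug in excess over protein. Freeze an undosed portion as well, and build the ligand only if comparing the maps supports it.

If you also try early drug and see a larger species, don't count that as binding or as a dimer. It may be your transporter attached to a host complex. Look for extra gel bands, search mass spectrometry data against the whole human proteome, and give that fraction the late dose too.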